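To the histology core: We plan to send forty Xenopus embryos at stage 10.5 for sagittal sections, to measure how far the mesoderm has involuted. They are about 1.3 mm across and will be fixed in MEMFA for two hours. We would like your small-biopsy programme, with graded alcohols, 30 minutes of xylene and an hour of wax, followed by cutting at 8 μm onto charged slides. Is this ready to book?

Thank you for the details. Our biopsy programme assigns its times by size, and you would be applying it to something of the right size but a very different composition. When one liquid has to replace another inside a solid, the time needed depends on the packing as well as the distance. A dense object can be finished on the outside while its middle still holds the previous bath.

Your gastrulae are packed with yolk, which probably gives up its alcohol slowly, although that explanation is untested. Any alcohol left after half an hour would keep wax out. The vegetal mass could then crumble and take with it the boundary that you want to measure.

Please book a different schedule. Despite xylene's reputation for making tissue brittle, overnight clearing is reported to improve sectioning of these yolky stages. After fixation, give them 24 hours in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. We will put them into pure xylene in the evening for 12–16 hours, infiltrate with paraffin at 65°C for one hour, and embed. The evidence is qualitative, so include a few spare siblings, which we will cut first to check that the vegetal yolk stays in place and the blastocoel roof is intact.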